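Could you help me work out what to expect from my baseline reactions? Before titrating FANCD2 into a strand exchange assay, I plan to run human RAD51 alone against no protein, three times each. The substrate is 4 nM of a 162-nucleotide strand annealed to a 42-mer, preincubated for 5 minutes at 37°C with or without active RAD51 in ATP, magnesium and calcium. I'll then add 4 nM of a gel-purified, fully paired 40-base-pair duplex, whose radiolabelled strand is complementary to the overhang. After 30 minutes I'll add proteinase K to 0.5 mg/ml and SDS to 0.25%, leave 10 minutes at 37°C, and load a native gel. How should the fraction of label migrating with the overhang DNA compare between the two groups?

If I imagine this baseline misleading me despite a clean no-protein lane, the step I'd suspect is the stop. That lane shows whether the duplex exchanges by itself or falls apart in SDS and proteinase K, but it can't reveal something that needs RAD51 first. RAD51 might destabilise the duplex, leaving the labelled strand to anneal to the overhang as the protein is stripped away. The product would look identical to real exchange.

How much melting would that take? To account for a strong band, a substantial share of the 40-mers would have to separate completely. A fully paired 40-base-pair duplex of ordinary composition melts at very roughly 65 to 75°C in this sort of buffer, and neither 0.25% SDS nor proteinase K brings that near 37°C. Its ends will fray, but the overhang has no exposed toehold to grab, and gel purification removes most free labelled strand. RAD51 bound to duplex DNA extends and underwinds it, but it is not a helicase that releases free strands. Opening within the filament at a homologous sequence is the very reaction I want to measure. I therefore think a stop artefact is unlikely to contribute much, although adding the duplex together with the stop mix to preformed filaments would check the stop step cheaply.

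Meanwhile, the conditions favour real exchange. The 120-nucleotide overhang gives plenty of room for a filament, and calcium slows ATP hydrolysis, keeping that filament active. At one RAD51 per three nucleotides, coating the substrate takes roughly 0.2 µM protein.

So I expect a clearly larger fraction of label to migrate with the overhang DNA when RAD51 is present. As rough estimates, I'd anticipate tens of percent with RAD51, depending on its concentration, against a few percent or less without it. I'd read that difference as RAD51-mediated strand exchange and proceed to the FANCD2 titration.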